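A clump of nuclei, still stuck to the dish, with no green around it: that is what can remain after a fluorescent virus has fused and killed cultured cells. Software looking for green calls it uninfected, though staining the nuclei reveals it. What I take from this reading is that losing a signal and losing the thing itself can look identical.

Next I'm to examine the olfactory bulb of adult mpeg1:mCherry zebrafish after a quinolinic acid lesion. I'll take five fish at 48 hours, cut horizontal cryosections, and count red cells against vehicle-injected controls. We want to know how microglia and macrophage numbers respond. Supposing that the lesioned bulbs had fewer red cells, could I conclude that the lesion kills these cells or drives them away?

Like the virologist, I'd be reading presence from a fluorescent protein in badly damaged material. Any macrophage without mCherry would be my dark clump, wrongly entered as gone. I could report depletion where numbers had held steady or even risen. But my cells needn't be dying, and they won't form convenient clusters, so nuclei alone won't find them. I need a second label.

I don't know that this happens in the bulb. The reason to suspect it is the acutely lesioned adult retina, where mpeg1:mCherry misses many apparent macrophages despite covering essentially all leukocytes in controls. So I'll count L-plastin-positive cells with intact nuclei first, and only then open the red channel. Many reporter-negative cells in lesioned bulbs alone would support the suspicion. I'll check their identity with Mpx and H&E on adjacent sections, and claim depletion only if the L-plastin count, less any neutrophils, falls too.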